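How far can I trust a weakness found under artificial conditions? I read that cultured heartworm larvae stop moving at drug doses that animal-reared larvae tolerate easily. They are probably fragile from poor development, although they wriggle convincingly until treated.

Wheat tells a similar story. Some lines keep out the fungal disease bunt in fields, yet become diseased in a greenhouse after weeks of refrigeration, probably because the cold undermines their resistance. Both convenient tests overstate susceptibility.

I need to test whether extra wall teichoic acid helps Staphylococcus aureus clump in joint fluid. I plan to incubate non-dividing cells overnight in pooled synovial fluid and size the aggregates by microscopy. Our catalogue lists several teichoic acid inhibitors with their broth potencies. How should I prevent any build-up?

Choosing from that list would carry a sensitivity across environments, which is where those predictions turn optimistic. Broth corresponds to the culture dish, and joint fluid to the animal. I might achieve only a partial block and wrongly decide that clumping needs no extra polymer.

I can only suspect this for joint fluid. In serum, though, the export blocker targocil leaves D-alanylated polymer raised at 128 µg/ml, whereas inhibitors of the first enzyme, TarO, prevent the increase. The difference is unexplained. I'll compare targocil, tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml separately in joint fluid. I'll confirm survival and require polymer and D-alanine to match broth-grown cells before scoring clumps.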